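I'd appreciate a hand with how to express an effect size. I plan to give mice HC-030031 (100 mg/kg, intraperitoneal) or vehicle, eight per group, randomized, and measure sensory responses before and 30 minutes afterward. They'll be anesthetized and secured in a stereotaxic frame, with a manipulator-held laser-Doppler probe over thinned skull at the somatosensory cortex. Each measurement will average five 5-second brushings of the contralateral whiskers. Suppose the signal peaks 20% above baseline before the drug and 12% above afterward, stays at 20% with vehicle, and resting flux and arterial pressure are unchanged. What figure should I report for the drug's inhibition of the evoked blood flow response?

The quantity you want is the evoked rise above baseline, so the question is whether anything besides the drug shrinks that rise or distorts its measurement.

Brushing can move the head relative to the probe, and laser-Doppler reads movement as flux. A fixed artifact in both peaks would make you underestimate inhibition. It would have to supply about four of your 20 percentage points to shift the estimate from 40% to 50%. With the skull clamped, the probe on a manipulator and only the whiskers touched, that is unlikely. It would also show as a jump locked to the brushing, whereas the vascular response builds over a second or more.

The preparation could also change over 30 minutes. Anesthetic depth can drift, thinned bone can dry, and the solvent or suspending agent needed for HC-030031 may have vascular effects of its own. To explain your result, these would have to remove eight points of response, yet the vehicle mice undergo the same treatment and lose none. Unchanged resting flux and arterial pressure also argue against a shifted denominator or a systemic fall in perfusion. Some anesthetics act on TRPA1, so name yours, but that affects how widely the figure applies and leaves the calculation intact.

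I would report about 40% inhibition of the peak evoked blood flow response, calculated as (20 − 12)/20, and give the underlying change from 20% to 12% above baseline, a fall of eight percentage points. Vehicle correction leaves this unchanged: 1 − (12/20)/(20/20) = 0.40. Calculate the after-to-before ratio for each mouse from its five-brushing averages, then compare the two groups of eight to obtain the confidence interval. Avoid comparing 112 with 120, which gives about 7% and describes total peak flux, most of which is resting flow.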